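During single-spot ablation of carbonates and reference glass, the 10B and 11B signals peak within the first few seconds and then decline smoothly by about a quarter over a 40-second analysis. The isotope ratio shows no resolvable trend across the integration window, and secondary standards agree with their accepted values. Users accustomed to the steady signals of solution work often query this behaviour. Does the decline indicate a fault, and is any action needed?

No, this is normal behaviour for a single spot, and no corrective action is needed. As the crater deepens, each pulse removes slightly less material and the aerosol escapes less efficiently, so the signal falls. A nebuliser supplies sample at a constant rate, which is why solution signals stay flat. A smooth loss of a quarter over 40 seconds is unremarkable.

What matters is the ratio. Both isotopes are falling in proportion, so any downhole fractionation is smaller than the measurement can resolve, and the secondary standards confirm that the calibration works.

Continue with the same spot size, fluence, repetition rate and integration window for samples and standards. Subtract the gas blank before calculating ratios, and exclude the first two to five seconds, when the signal is settling and surface contamination is most likely. Saving a typical trace with the method gives new users a handy comparison.

If a flatter signal is wanted for tuning, a line scan at around 5 to 10 μm per second will provide it, at the cost of spatial resolution. A spot only needs investigating if its signal collapses abruptly, its ratio develops a slope, or the secondary standards move away from their accepted values.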